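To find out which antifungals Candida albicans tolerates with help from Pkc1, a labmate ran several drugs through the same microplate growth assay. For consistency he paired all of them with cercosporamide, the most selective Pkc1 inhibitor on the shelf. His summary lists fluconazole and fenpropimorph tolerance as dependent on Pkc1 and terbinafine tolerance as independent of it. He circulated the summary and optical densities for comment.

Replace cercosporamide with staurosporine in the terbinafine arm. All three antifungals target ergosterol synthesis, but an inhibitor has to be shown compatible with each one separately. Cercosporamide suits the first two and can fail entirely with terbinafine, even though genetically weakening Pkc1 sensitizes cells to that drug. It is also reported to make hypersensitive mutants resistant to terbinafine. The summary's exception may therefore come from the reagent.

Begin the repeat by exposing the isolate to staurosporine alone, doubling from roughly 5 to 1,000 ng/mL. Select the largest dose that retains around 90% of growth. Prepare two terbinafine gradients, add that dose to one, and extend both down to concentrations where terbinafine alone costs less than half of growth. Measure OD600 after 48 hours at 30°C.

Subtract the blank, then divide each value by the terbinafine-free control from its own gradient, so that the inhibitor's own effect is not counted as enhancement. For each gradient, find the MIC80, the lowest concentration cutting growth by 80%. A lower MIC80 with staurosporine supports a role for Pkc1. Because the compound acts on many kinases, firm attribution takes genetic confirmation in this isolate.

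If nothing shifts, verify that the inhibitor enhances micafungin. That establishes activity only, so also inspect the inhibitory terbinafine wells, where extra growth with inhibitor indicates antagonism. If a hypersensitive strain is on hand, see whether the inhibitor rescues it. Rescue means the negative says nothing about Pkc1 and another inhibitor is needed. A negative that survives these checks may be real.

Direct evidence for the cercosporamide problem is limited, and inactivation between the compounds is only a proposed cause. Applying the same interference checks to cercosporamide will show how it behaves in his hands. Revisit dose and compatibility whenever the medium or species changes.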